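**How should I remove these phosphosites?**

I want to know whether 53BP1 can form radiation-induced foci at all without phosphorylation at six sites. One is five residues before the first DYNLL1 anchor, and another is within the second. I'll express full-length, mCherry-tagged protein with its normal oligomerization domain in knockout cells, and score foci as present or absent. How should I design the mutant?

**Best answer**

Your sites overlap binding motifs, so one edit could disable two functions and inflate the importance of one. Depleting Sec22b to block a trafficking route poses that problem, since a set of endosomes can disappear too, possibly through misrouting.

Alanines at those two positions do weaken DYNLL1 binding, probably by altering the contact. But to give you a false negative, foci must depend on that binding, as they do when oligomerization is disabled.

Your oligomerization domain is intact, and such protein forms foci even without either anchor. Weaker binding therefore can't turn your yes into a no. Change all six sites to alanine in one construct, irradiate it alongside wild type, and score foci as planned.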